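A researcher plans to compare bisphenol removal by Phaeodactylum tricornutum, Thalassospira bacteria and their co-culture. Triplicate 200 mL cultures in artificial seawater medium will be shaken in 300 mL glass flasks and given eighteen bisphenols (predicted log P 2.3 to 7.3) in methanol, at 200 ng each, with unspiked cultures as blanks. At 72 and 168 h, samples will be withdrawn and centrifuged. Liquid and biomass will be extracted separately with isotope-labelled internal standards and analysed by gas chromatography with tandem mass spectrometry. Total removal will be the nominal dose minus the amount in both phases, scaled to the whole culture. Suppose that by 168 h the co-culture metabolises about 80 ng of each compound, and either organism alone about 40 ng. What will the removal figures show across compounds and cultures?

Your calculation counts anything missing from the withdrawn sample as removed, including material left on the flask. Unspiked blanks cannot reveal that loss, and standards added at extraction correct only later losses.

With just 200 ng of each compound, losing 20 ng adds ten percentage points, half the true monoculture signal. That is unlikely through sorption for the more polar bisphenols, but plausible for the most hydrophobic over a week in seawater. Suspended biomass will compete with the glass and limit the loss, but cells stuck to the wall or waterline will take their bound bisphenols out of your sample too. Since biomass and attachment differ among cultures, the error need not cancel.

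I would expect the polar compounds to show close to the true 40% removal in co-culture and 20% in each monoculture. The hydrophobic ones will probably read higher, falsely suggesting that they are more degradable. The co-culture should generally still lead, but its advantage could shrink where a sparse monoculture loses more to the glass. The size of that excess needs measuring, so add spiked sterile flasks under the same lighting, measure time-zero recovery, and solvent-rinse the emptied culture flasks. Include the rinses in your balance before attributing the remainder to metabolism.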